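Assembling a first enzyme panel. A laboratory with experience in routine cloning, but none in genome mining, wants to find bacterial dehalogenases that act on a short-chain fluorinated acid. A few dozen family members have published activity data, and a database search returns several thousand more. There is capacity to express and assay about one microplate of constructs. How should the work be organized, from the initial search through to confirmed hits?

Start from the published enzymes that release fluoride, since activity on chlorinated acids is a poor guide. Use them as BLAST queries, treating fluoroacetate dehalogenases and haloacid dehalogenases separately. Remove fragments and sequences missing catalytic residues, then group the rest with the EFI-EST web tool.

For haloacid dehalogenases, clade and pocket similarity are unreliable guides, so try ranking with a random forest trained on aligned, full-length published positives and negatives. This is lightly validated, so check against nearest-homolog ranking on held-out clusters, favoring diversity if both fail.

Choose about 60 high-ranking candidates and 25 from other clusters, leaving wells for positive, empty vector and substrate-only controls. Order them codon optimized in a His-tagged pET vector, and establish the fluoride assay with a known enzyme while waiting.

Express in BL21(DE3) at 18 °C, check solubility, and incubate lysates overnight with 10 mM substrate near pH 8.5. Retest positives from fresh cultures, then sequence, purify and confirm fluoride release and the organic product. Fluoroacetate is highly toxic, so arrange handling before ordering it.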